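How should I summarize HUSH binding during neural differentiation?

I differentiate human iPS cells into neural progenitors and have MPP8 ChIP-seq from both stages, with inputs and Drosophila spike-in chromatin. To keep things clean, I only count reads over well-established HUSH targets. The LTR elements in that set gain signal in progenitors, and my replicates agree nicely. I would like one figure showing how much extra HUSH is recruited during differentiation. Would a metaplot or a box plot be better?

**Best answer**

Use box plots, but you need another ChIP before labeling the axis "HUSH". Your antibody collects MPP8 whichever partner brought it to the DNA, and MPP8 can sit on TRIM28-bound LTRs without HUSH. Choosing established targets doesn't help, since the same element can host both. Your gain could even accompany a drop in HUSH.

Tag endogenous TASOR, the subunit that defines the complex, and ChIP it with MPP8 at both stages. Map TRIM28 at both stages too, because its targets can change during differentiation.

Label your iPS peaks as double-positive or MPP8-only. Within each label, make panels for TRIM28-positive and TRIM28-negative sites, keeping LTRs separate from LINE-1 and noting H3K9me3 status. In every panel, plot normalized log2(progenitor/iPS) for the two proteins side by side.

The TASOR box answers your question. If it goes down while MPP8 goes up, you have less HUSH and more independent MPP8, and the TRIM28-positive, MPP8-only panel is a useful cross-check.

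This behavior is known from mouse stem cells, so yours may differ. For now, write "MPP8 binding increases" and leave HUSH at TRIM28 sites open.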